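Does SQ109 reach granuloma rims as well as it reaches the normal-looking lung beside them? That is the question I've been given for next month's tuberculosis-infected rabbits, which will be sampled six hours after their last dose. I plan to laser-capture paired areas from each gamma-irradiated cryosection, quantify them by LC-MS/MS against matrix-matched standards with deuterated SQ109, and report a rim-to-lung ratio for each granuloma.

Pairing on one slide won't make the losses cancel, and neither will my standards. Relative to homogenates, captured rims run some tenfold low and lung only 2.5-fold low, so equal exposure would look like a ratio of one quarter. Why is still an open question, but careful bench work doesn't cure it.

I'll set aside unirradiated lung and cellular lesions from these rabbits for homogenizing, picking lesions much like my rims so I don't erase real differences. Each tissue gets its own multiplier, homogenate divided by captured concentration, and I'll calculate ratios only after applying both.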